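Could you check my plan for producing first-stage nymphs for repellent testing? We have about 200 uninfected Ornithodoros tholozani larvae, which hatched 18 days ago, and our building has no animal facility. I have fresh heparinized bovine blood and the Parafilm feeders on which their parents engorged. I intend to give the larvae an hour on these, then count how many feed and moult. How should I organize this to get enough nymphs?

Feed the larvae by immersing them in blood overnight. Unlike their parents, they seem too small to attach through Parafilm, so your plan could leave you with hardly any nymphs. They can, however, survive and engorge in the liquid itself.

Check that your blood is no more than a week old and PCR-negative for *Borrelia*. Your larvae are already within the working age range of 14–32 days. Put five into 100 µL of blood in each 1.5 mL conical tube, and leave the tubes in a 35°C water bath until morning. Draw off the blood, wash the larvae three times in phosphate-buffered saline, and dry them on tissue.

Keep engorged larvae singly in ventilated tubes, in darkness at 25°C and 80% relative humidity. Try unfed ones again after a week.

Begin with a few tubes and note the hours, because the best duration is unknown. Expand once nymphs appear, allowing for some larvae that die or fail to moult. Effects on later behaviour are also unknown, so rear your repellent and control groups identically.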